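Can making a control strain change what it depends on? Microbiologists measure a bacterial barrier to foreign DNA by deleting its genes. But the deletion can also release a silenced nuclease that destroys incoming DNA, so uptake changes little and the original barrier seems feeble. More generally, a cell that replaces a lost function conceals how much that function mattered.

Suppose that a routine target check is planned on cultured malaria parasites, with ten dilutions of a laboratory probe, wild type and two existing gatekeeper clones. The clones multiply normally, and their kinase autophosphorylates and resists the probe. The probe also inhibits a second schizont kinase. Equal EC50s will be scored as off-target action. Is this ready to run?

The plan assumes that unchanged output means unchanged machinery. Yet a gatekeeper enzyme can lose half its activity while growth holds up, apparently through another kinase. The second schizont kinase could thus be our replacement nuclease. Since the probe inhibits it, resistance could disappear or invert, producing a false off-target verdict. Evidence is limited to one kinase, and unlike the bacterial case, transcripts need not rise, so check with inhibitors.

1. Measure phosphorylation of a separate substrate, normalised to enzyme amount. Autophosphorylation is insufficient.
2. Alongside the probe, plate a selective inhibitor of the second kinase and an unrelated drug.
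3. Include another target inhibitor that the mutant enzyme resists and that spares the second kinase.
4. Replicate enough to resolve 1.5-fold shifts. If the clones are hypersensitive to the second kinase's inhibitor, but to neither other addition, report probable compensation and leave the target undecided.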